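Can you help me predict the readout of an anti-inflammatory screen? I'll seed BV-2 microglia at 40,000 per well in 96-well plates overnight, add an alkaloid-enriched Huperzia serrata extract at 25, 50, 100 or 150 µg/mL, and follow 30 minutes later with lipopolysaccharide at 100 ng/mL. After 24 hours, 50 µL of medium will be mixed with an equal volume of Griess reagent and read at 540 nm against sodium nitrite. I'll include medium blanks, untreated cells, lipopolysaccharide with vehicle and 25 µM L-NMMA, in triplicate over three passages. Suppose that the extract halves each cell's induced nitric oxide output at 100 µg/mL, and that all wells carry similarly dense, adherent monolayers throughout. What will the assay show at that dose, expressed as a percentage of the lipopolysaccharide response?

I'll trace the signal from the cell to the plate reader. Lipopolysaccharide induces nitric oxide synthase, and the nitric oxide it makes oxidises to nitrite and nitrate over the following hours. Griess reagent sees only the nitrite, but provided that share stays similar, halving production should about halve the accumulated signal.

My first concern is the source, because fewer living cells would also make less nitrite. To mimic a halving, the extract would have to remove or disable about half of them. Here the monolayers remain similarly dense and adherent throughout, whereas dying BV-2 cells generally round up and detach. The halving is also specified per cell, so there is little room for cell loss to push the result lower.

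Next I wonder whether the extract could divert nitric oxide or consume nitrite once the acidic reagent is added. Ascorbate, thiols and abundant polyphenols can interfere, but alkaloid enrichment should reduce these. At 100 µg/mL the alkaloids total a few hundred micromolar at most, and their nitrosation should be slow compared with the reaction of nitrite with the millimolar sulfanilamide in the reagent. I would expect little loss.

Finally, extract colour could add absorbance that plain medium blanks would miss. These alkaloids absorb mainly in the ultraviolet, however, and the sample is diluted twofold. Matching even a fifth of a typical induced signal would take noticeable pigmentation, which is unlikely here. A cell-free well containing extract and known nitrite would confirm both chemical points.

I expect the assay to show about 50% of the lipopolysaccharide response at 100 µg/mL, after subtracting the untreated-cell baseline from both values. If you subtract only the medium blank, it will read slightly higher, roughly 55% if basal nitrite is a tenth of the stimulated level. That reduction would reflect genuinely lower nitric oxide output.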